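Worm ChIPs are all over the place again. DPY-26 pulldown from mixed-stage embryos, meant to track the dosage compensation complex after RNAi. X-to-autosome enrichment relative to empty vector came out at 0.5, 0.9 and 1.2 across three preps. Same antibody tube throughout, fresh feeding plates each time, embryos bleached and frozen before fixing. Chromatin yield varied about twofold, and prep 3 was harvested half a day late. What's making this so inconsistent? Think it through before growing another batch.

My best bet is embryo age. The complex loads onto X around the 30 to 50 cell stage, so a different stage mix shifts enrichment, and prep 3 was late. Variable RNAi comes next, since fresh plates don't guarantee knockdown, then uneven fixation or chromatin input. DPY-26 is also in condensin I, which binds all mitotic chromosomes and could shift the ratio independently of dosage compensation.

Before growing more, I'll DAPI-stage any leftover embryos and blot for the RNAi target. If the ratios track residual protein, it's the RNAi. I'll also compare the empty vector samples alone, where large swings would implicate staging or the ChIP.

Next time I'll synchronize L1s, harvest both arms together by embryo stage, standardize IPTG induction and fixation, and match chromatin per IP. I'll also ChIP the complex-specific DPY-27 in both arms, and go by that if the two disagree. I'll check knockdown and rex-site qPCR before sequencing. If depletion stays erratic, I'll use an auxin degron.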